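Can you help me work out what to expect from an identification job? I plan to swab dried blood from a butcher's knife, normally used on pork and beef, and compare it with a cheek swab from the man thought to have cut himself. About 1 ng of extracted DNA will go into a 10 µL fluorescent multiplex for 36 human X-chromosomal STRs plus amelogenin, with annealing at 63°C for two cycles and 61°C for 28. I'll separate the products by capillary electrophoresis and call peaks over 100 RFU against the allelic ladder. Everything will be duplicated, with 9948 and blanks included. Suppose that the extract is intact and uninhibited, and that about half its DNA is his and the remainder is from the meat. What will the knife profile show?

I start with what differs between the knife extract and the cheek swab: the knife has less human template, and it carries pig and cattle DNA that neither 9948 nor the blanks contain.

If the 1 ng is total DNA, I have about 0.5 ng of his, or roughly 75 cells' worth. That gives about 75 copies of each X locus, comfortably enough for 30 cycles with intact, uninhibited template. Dropout generally becomes troublesome at several times less. If the DNA was measured with a human-specific assay, I have the full nanogram anyway.

Could the meat supply false alleles? That requires both primers to bind well, close together, and yield a product falling in an allele bin of the right colour. STR flanks have diverged greatly between humans and livestock, and annealing at 61 to 63°C discourages mismatched priming. With only equal amounts of animal and human DNA, I don't expect appreciable competition or anything resembling a second profile. Duplicates wouldn't expose a reproducible animal product, but I have little reason to expect one at the STRs.

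Amelogenin is the exception I'd allow for, because it is conserved among mammals. Some primer sets give an animal product near the human X peak, often a few bases shorter. That could add an off-ladder peak or disturb the apparent X to Y balance, but it wouldn't change his STR alleles. Running pork and beef extracts would identify it if it appeared.

I therefore expect a full, single-source male profile matching his cheek swab, with one allele at each ordinary single-copy X-STR and both X and Y at amelogenin. Peaks may be about half as high as with 1 ng of purely human DNA, but should clear 100 RFU. The meat should be essentially invisible, apart from a possible stray peak near amelogenin.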